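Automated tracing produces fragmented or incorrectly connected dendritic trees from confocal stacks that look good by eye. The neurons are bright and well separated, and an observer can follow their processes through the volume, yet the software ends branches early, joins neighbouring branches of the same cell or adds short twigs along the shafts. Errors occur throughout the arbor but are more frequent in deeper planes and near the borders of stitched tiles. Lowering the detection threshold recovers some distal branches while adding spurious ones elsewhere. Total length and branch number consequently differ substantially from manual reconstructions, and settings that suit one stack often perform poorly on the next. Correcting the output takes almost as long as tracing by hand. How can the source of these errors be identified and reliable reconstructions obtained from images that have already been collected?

The likeliest cause is uneven contrast defeating a global threshold, compounded by stitching errors and axial blur.

First verify voxel dimensions, then overlay errors on the images. Breaks at depth suggest attenuation, seam errors absent from single tiles implicate stitching, false joins along z suggest blur, and twigs are usually spines or noise.

Working on copies, correct shading, restitch, subtract background and normalise intensity with depth. Apply a tubeness filter matched to dendrite width, trace with adaptive thresholding, and prune terminal twigs below about 3 to 5 µm. Deconvolution may reduce false joins.

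Tune on three manually traced stacks and validate on others, comparing connectivity as well as length. If correction remains slow, trace an ilastik probability map or use semi-automated tracing in Fiji's SNT, blinded to group.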